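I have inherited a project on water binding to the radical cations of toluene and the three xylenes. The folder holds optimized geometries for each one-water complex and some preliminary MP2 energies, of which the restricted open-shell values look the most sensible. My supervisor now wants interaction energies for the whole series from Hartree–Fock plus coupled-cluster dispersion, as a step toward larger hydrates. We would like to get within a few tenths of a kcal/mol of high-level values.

Nearly all the reference dependence of these HFLD energies sits in the Hartree–Fock term, because dispersion comes out much the same either way. That term deserves its own decision, even though the dispersion code demands restricted orbitals.

The old folder tempts me toward restricted open-shell Hartree–Fock (ROHF). However, MP2 can rank references in the opposite order, so it tells me nothing useful here. For this class of hydrate, unrestricted Hartree–Fock (UHF) generally gives the closer HFLD answer, by about as much as my whole error allowance. Spin polarization might be why, although that is unsettled.

My recipe is to run UHF on each complex, subtract the counterpoise UHF energies of cation and water, and add dispersion calculated with quasi-restricted orbitals (QROs). The QRO total energies stay out of that subtraction.

Then I will look at ⟨S²⟩ for each complex and bare cation. Only a substantial excess over 0.75, loosely 0.2 or more, would send me back for ROHF and QRO totals. Finally, I will test the toluene complex against DLPNO-CCSD(T).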